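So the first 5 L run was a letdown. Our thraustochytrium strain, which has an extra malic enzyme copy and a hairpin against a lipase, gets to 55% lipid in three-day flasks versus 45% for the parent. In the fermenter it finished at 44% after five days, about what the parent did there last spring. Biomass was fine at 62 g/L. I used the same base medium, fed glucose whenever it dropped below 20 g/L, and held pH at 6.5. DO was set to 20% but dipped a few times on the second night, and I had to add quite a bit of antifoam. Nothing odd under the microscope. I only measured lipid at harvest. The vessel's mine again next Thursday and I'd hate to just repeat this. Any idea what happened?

My best guess is that the advantage came and went before harvest, since you compared day three flasks with a day five fermenter. One endpoint can't prove that, so I'd consider these in order:

1. The benefit faded late. The promoters may quieten, or the parent may simply catch up. The lipase may also be coming back, since hairpin silencing in Schizochytrium can weaken as a culture ages, even with a steady promoter. An early lipid peak would mean harvesting sooner.
2. Nitrogen never ran out. If you held pH with ammonia, this becomes my top suspect, and you should switch to NaOH or KOH once biomass is built.
3. Oxygen limited production, so extra NADPH didn't help. Brief dips are usually tolerated, but if the log shows hours near zero, increase agitation or enrich with oxygen, which foams less than extra air.
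4. The strain lost expression. Start from a verified frozen stock and compare harvest colony counts with and without selection.

Before Thursday, run both strains in flasks and measure lipid on days three and five, adding a set with your antifoam dose. If the gap closes by day five, you've reproduced the problem cheaply. Compare their lipase transcript on days one, three and five too. If knockdown fades, your strain may lack an RNA-dependent RNA polymerase to amplify silencing. Check the genome, and if it has none, the fission yeast one is worth testing in a later build.

In the fermenter, sample every 12 hours for lipid, dry weight and nitrogen, and freeze pellets for qPCR. At 48 hours, move some broth into shake flasks with glucose. If those reach 55% and the vessel doesn't, focus on vessel conditions.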